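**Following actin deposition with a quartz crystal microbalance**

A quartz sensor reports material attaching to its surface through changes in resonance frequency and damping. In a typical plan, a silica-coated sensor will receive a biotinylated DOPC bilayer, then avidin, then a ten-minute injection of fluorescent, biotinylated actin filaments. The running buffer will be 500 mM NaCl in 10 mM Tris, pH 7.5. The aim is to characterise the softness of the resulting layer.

A flat trace could mean that no layer formed. On avidin-coated, glass-supported bilayers at pH 7.5, biotinylated actin accumulates densely within minutes in 50 mM KCl but barely binds in 1 M. The working pairings there are avidin with 50 mM KCl, native streptavidin with 1 M, and neutravidin with either. Whether 500 mM NaCl also prevents capture on a sensor has to be checked before fitting any data.

1. Prepare two sensors for the running buffer and two for 50 mM KCl. Block the avidin on one of each pair with free biotin.
2. Record baselines in both buffers, because salt itself shifts the signal.
3. Inject filaments for ten minutes, rinse in the loading buffer and compare responses. Confirm coverage by counting filaments under a fluorescence microscope.

Retain the running buffer if it gives good coverage and a bare control. A covered control indicates nonspecific adhesion, for which neutravidin is the first thing to try. If all sensors are sparse, verify the reagents before trying it. When only 50 mM succeeds, load there, return to running buffer and recount. Measure softness if the layer survives, and try neutravidin if it does not.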